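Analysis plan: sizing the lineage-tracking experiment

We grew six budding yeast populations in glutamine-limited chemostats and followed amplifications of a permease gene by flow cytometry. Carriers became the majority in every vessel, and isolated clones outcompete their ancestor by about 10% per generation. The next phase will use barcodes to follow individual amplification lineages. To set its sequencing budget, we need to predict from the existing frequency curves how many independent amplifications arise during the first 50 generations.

The predicted count scales with the formation rate, which we will infer using a stochastic chemostat simulator that includes nutrient-dependent growth, washout and start-up from inoculation. At this selection strength, a Wright–Fisher fit would recover the advantage but inflate the rate, and hence the count, roughly three- to fivefold, even with matched effective population size. Neither close fits nor competition assays would reveal this. Because that factor rests on limited evidence, we will fit both models to chemostat simulations with known parameters and record estimated-to-true rate ratios and interval coverage.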